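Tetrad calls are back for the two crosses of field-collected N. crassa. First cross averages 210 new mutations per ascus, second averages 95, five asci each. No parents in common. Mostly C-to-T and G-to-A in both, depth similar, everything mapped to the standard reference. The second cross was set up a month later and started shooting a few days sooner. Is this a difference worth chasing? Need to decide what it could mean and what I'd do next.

It's worth a modest follow-up, but you can't yet call it a strain difference. The spectrum points to RIP in both crosses, though not necessarily in all four parents. RIP acts before the nuclei fuse, so one deficient parent in the second cross could halve the total while its partner supplies the usual spectrum. Alternatively, the first pair may carry more duplicated sequence for RIP to act on. One sizeable recent duplication could be enough.

Start with the ten individual counts. RIP mutations come in clusters and vary widely between asci, so treat each ascus as one observation and use a permutation test, since a Poisson test on totals will exaggerate significance. Asci from one perithecium may share mutations and aren't fully independent. If one or two asci produce the gap, I wouldn't chase it far.

Next, plot the mutations along the genome and assign them to a parent using nearby SNPs. A parent contributing only a handful of scattered mutations per ascus is probably RIP-deficient, like the wild isolate Mauriceville, a natural rid mutant. In that case, report the two parents' rates separately and check rid, though other genes could be responsible. An excess in a few regions, especially with raised parental read depth, suggests duplications. An increase across repeats shared by both crosses suggests greater RIP activity or a timing effect. Check the mapping too, because repeats missing from the reference can lose real calls or create false ones despite similar depth. Require absence from both parents, check for 2:2 segregation, and compare rates over sequence callable in all four parents.

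Timing is the main experimental confounder. Later spores tend to carry more RIP, so look up when each set was collected, relative to both fertilization and first shooting. The faster cross may have spent less time in the premeiotic stage where RIP acts, for either genetic or environmental reasons.

If the gap is still unexplained after those checks, repeat both crosses side by side at 25 °C on one batch of medium, with replicate plates. Sequence about ten random spores per cross from each of an early and a late window at 30x, which samples meioses more cheaply than tetrads. If the gap disappears, it was probably conditions or sampling. If it persists, swap partners to see which parent it follows, and get long-read parental assemblies before hunting for other RIP modifiers.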